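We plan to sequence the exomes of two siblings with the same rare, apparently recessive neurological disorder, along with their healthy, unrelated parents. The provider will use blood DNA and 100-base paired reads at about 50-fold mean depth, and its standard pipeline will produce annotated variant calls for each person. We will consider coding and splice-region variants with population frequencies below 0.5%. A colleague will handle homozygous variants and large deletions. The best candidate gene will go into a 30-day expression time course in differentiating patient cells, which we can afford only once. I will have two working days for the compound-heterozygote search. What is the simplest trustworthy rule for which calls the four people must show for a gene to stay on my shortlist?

We are looking for two damaged copies of one gene, so the natural rule is that both siblings share two heterozygous variants, one from each parent. Before adopting it, we should see how it could admit a wrong gene or lose the right one.

Two variants could sit on the same chromosome, leaving the other copy intact. Our short reads will rarely settle that, but the parents will, provided we require each to carry just one member of the pair. The siblings could also each have a different qualifying pair, so we need identical variants in both. Conversely, a healthy parent may carry an additional harmless rare variant in that gene, so we should judge pairs and not reject genes by counting parental variants.

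A new mutation would break the rule, but its presence in both children would generally require parental mosaicism, which is uncommon. Different causes in the two siblings are also unlikely for the same rare disorder. A small variant opposite a deletion involves the calls our colleague is handling.

The files themselves leave a more practical gap. Per-person variant lists usually say nothing both where someone matches the reference and where the reads were inadequate. A 50-fold mean leaves some exons thinly covered, so one missed call among four people could remove the true gene. A missed parental call could also make the inheritance look clearer than it is.

So we keep a gene if it has at least one pair of qualifying variants for which both siblings are heterozygous at both sites, the mother is heterozygous at the first and homozygous reference at the second, and the father shows the reverse. We should expect a handful of genes at most, and can be confident in the logic, though the cause could lie outside what the exome detects.

Two precautions fit our two days. We treat an absent call as unknown, checking the reads for passing pairs and for those failing by only one missing call. We then confirm the winning pair by Sanger sequencing in all four people, which can be sent out before the time course begins.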